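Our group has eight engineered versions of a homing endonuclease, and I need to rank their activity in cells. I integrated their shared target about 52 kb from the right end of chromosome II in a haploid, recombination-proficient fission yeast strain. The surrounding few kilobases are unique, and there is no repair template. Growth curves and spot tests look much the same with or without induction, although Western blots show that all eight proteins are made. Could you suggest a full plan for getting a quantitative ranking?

Healthy growth at this position is compatible with complete cutting. When the tip is dispensable, degradation can proceed about 20 kb inward to a DUF999 family repeat. Recombination with a copy in the same orientation relative to its telomere then supplies a new end. Nearly all cells can recover, with no target left to cut. The most important change is therefore your site or your readout.

1. Look for essential genes between the target and the telomere. If there are none, search inward to the first essential gene for repeats shared with chromosome ends. A few unique kilobases offer no assurance.

2. Pilot a known active enzyme and an inactive one. Measure cutting during the first hours by Southern blot or qPCR across the site, normalized to an uncut locus, and plate in parallel. Efficient cutting with normal plating rules out survival as a readout.

3. Before blaming weak activity or mutated targets, map several survivors by PCR at intervals extending tens of kilobases inward, and sequence the junctions. The rescue is documented at only one terminal locus, so this checks your own case.

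4. Preferably, rebuild the target at an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Repeat the pilot to establish that cutting kills.

5. At that site, calculate survival as (induced CFU / uninduced CFU) divided by the same ratio in a no-site control, where CFU means colony-forming units. Lower survival means greater activity.

6. If you cannot move the target, insert a marker distal to it. Induce without selecting for the marker, recover on noninducing medium, and replica-plate. Rank by the fraction losing the marker above uninduced background. Confirm loss by PCR to exclude silencing, and validate this ranking against directly measured cutting.

7. If the best variants tie, shorten or weaken induction. A very good enzyme can cut most sites in under an hour.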